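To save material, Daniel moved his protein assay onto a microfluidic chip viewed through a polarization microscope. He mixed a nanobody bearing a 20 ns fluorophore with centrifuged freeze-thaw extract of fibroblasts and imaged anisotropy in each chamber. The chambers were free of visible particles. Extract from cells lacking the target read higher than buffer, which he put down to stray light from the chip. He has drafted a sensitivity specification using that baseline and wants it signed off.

Daniel should digest the extract before blaming the chip. Particle-free supernatant still holds DNA and RNA, which can hinder probe rotation in any instrument. He should add a Benzonase-type nuclease in EDTA-free buffer with 5 mM MgCl2, try 90 minutes at 37 °C, and spin again. Comparing target-free extract incubated with and without enzyme will reveal how much baseline is removable. He should increase digestion until that baseline stops falling, checking by immunoblot that the target survives in positive samples. Optical checks come afterward, and the specification should rest on digested blanks.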